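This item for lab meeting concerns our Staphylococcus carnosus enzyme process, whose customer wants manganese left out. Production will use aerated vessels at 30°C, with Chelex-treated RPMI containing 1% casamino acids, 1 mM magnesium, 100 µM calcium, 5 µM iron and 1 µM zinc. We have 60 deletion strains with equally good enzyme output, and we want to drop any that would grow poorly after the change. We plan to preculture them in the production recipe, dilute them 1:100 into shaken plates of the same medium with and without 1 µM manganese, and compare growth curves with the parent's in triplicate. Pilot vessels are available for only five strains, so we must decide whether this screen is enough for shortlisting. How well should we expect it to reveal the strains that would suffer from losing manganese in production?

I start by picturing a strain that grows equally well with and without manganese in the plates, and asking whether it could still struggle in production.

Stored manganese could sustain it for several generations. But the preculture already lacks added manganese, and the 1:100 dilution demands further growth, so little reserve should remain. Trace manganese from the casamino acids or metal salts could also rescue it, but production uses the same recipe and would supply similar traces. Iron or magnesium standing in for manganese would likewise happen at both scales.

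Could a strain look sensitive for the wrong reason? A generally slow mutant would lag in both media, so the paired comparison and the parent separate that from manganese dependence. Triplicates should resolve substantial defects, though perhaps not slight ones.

Is anything left that would protect my imagined strain only in the plates? Growth without oxygen might, since manganese supports superoxide defence, but these cultures are shaken and will grow aerobically, as the production cultures will. The match need not be perfect at the highest densities, because I am choosing candidates for pilot runs, and those runs exist to test scale-up.

I also need to be clear about what passing means. A strain may keep pace only because the iron covers for its missing manganese. That would be a poor basis for claiming that its deleted gene has nothing to do with manganese, but it is a perfectly good basis for using it in a process that supplies the same iron. The unsupplemented wells ask exactly what the customer's change asks of each strain.

I expect the screen to pick out the poor growers well, and I am fairly confident that it will miss little beyond slight defects. I would keep the design, incubate at 30°C, drop strains that fall clearly behind the parent without manganese, and send the best five of the remainder straight to the vessels.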